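Dear student,

When two things land at the same place on a scale, we usually see only the one we expected.

In magnetic resonance spectra of brain, one peak is credited to myo-inositol and read as a sign of glial activity. In mouse lumbar spinal cord, that peak is probably mostly glycine, which resonates at almost the same frequency, so a rise can be misinterpreted.

Likewise, an amyloid antibody can stain a band near 55 kDa in mice carrying human tau but no human amyloid precursor, possibly by binding tau. In mice carrying both, it could pass for a 56 kDa amyloid cluster. In each case, position has stood in for identity.

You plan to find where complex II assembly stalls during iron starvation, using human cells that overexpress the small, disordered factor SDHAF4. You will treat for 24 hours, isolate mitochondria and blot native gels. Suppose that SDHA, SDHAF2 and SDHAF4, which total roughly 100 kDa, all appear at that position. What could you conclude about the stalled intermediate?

Your only evidence of contact would be a shared position, which unconnected molecules can reach independently. The three-protein complex is your myo-inositol, and its impostor is a mixture. SDHAF4 can form a ladder of self-oligomers, one of which runs beside SDHA–SDHAF2 and free SDHA. Meanwhile, SDHA complexes that really contain it can run near 150 kDa, probably because of its disorder. You could therefore place the block at the wrong step.

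Laboratories disagree on these positions, so measure your own. Beside the extract, run each purified protein alone at several dilutions, and the reconstituted complexes, kept at 4 °C. If you add membrane subunits, match their detergent and lipid to the extract's, since both can shift bands. Should the SDHAF4-containing complexes run near 150 kDa, report your band as probably SDHA–SDHAF2, perhaps with free SDHA, and draw SDHAF4 separately.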